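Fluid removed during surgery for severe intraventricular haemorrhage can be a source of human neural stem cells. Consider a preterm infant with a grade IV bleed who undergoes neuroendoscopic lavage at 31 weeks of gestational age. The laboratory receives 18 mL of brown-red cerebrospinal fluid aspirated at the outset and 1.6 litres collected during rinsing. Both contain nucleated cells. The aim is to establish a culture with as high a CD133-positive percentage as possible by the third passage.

Start the culture from the 18 mL alone, after confirming that it was drawn before irrigation. Pellet it at 370 × g for 10 minutes and plate on Matrigel in neural stem cell medium with EGF, FGF2 and LIF. The rinse looks more promising by volume, yet typically gives less than half the CD133-positive percentage: about a quarter of cells at passage 3, rather than two-thirds. Adding it would probably make the culture less pure. These expectations rest on little evidence, so check them by growing some rinse separately and staining both cultures at the same passage.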